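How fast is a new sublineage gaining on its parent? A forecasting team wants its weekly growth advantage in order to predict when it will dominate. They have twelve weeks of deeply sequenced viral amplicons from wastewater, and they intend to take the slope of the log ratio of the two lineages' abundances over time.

Parent and child each contain varied genomes, some sharing the other's mutations. Mutation m therefore has expected frequency f(m) = Σ p(h)g(h,m), summed over genomes h, where p is abundance and g is 1 for carriers and otherwise 0.

Substituting one barcode per lineage makes g wrong, biasing abundances in ways depth checks and bootstraps miss. As the mixture changes, that bias can tilt the slope.

So select genomes from the full mutation-annotated tree with WEPP, minimizing Σ depth(m) × |observed(m) − f(m)|. Then sum p by lineage and regress ln(child/parent) on week.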